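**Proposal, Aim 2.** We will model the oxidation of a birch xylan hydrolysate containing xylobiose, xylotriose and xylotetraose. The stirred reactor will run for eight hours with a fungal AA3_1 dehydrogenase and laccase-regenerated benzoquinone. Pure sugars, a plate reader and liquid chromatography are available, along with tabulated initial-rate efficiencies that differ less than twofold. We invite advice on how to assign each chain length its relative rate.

**Colleague's comments.** The convenient inputs come from short assays of one substrate, whereas the model describes hours of competition. Apparent constants belong to the conditions that produced them, and carrying them elsewhere assumes that their ratios survive the move.

Using the table, or repeating it on the plate reader, would have the three sugars declining at broadly similar rates. However, one AA3_1 enzyme consumes the longer two severalfold faster than xylobiose when they are mixed. This has no established explanation and is no general rule, but the model could badly underestimate leftover xylobiose.

Because similar individual efficiencies can conceal unequal consumption, obtain the rates from a mixture under reactor conditions. Start with 5 mM of each sugar, 0.2 mM benzoquinone and threefold excess laccase activity, in triplicate, alongside single sugars at equal enzyme per reducing end. Resolve and quantify all sugars and acids at several partial conversions. Calculate pairwise selectivity as ln(1 − fA)/ln(1 − fB), where f is the fraction oxidized. If it drifts, test added product acids before fixing any parameter. If it holds steady, confirm it in the hydrolysate and use that value.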